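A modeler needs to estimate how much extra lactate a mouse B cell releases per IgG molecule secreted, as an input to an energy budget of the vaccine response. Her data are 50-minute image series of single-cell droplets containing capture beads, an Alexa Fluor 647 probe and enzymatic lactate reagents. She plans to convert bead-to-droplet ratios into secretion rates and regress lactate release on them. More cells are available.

The slope depends on how each IgG value arises. Write bead intensity as B = q × b and whole-droplet intensity as I = q × d, where b is probe density on the beads, d is its droplet average, and q is brightness per probe.

Sealing fixes d, so I(t)/I(0) = q(t)/q(0). Secretion merely moves probe, leaving I unchanged. However, many live B cells destroy this dye's fluorescence when lactate reagents are present, lowering q. Because q cancels in B/I, the ratio conceals the damage, while becoming unreliable as signal approaches background. The test must therefore use I:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

The effect needs both cells and reagents, so obtain its null distribution from the same cells encapsulated without lactate reagents. Flag losses exceeding that distribution's median plus three standard deviations, and treat their IgG as missing.

Missing cells tend to release more lactate, so deleting them selects on the regression's outcome and can distort its slope. Report the flagged fraction, compare unflagged secretion with the reference run, and label the slope as describing unflagged cells only. If many fade, use the reference run for population IgG.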